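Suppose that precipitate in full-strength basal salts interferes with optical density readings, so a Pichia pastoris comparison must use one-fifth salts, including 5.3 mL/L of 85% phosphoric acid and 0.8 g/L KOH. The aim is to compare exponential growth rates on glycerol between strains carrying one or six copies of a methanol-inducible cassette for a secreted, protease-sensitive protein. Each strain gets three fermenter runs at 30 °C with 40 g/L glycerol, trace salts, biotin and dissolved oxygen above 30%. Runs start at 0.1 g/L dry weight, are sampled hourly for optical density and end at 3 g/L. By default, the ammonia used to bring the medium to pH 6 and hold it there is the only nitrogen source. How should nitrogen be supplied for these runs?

Your nitrogen supply depends on how much ammonia the diluted medium takes to reach pH 6, so the acid is the place to start. Since 85% phosphoric acid is about 14.7 M, 5.3 mL/L gives 78 mM. Bringing that to pH 6 takes roughly 1.1 equivalents of base, or 86 mM. Your KOH supplies about 14 mM, leaving around 70 mM to come from ammonia. You therefore start with about 1 g/L of nitrogen.

Growing from 0.1 to 3 g/L makes 2.9 g/L of cells. At 8 to 10% nitrogen, they need at most about 0.3 g/L, so the initial charge covers the run more than three times over. Ammonium uptake also releases protons, prompting the controller to replace roughly what is consumed. Even with no further dosing, about 50 mM would remain, far above a growth-limiting concentration.

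Aeration should not strip that reserve, because only about 0.1% is free ammonia at pH 6 and 30 °C. The same small fraction makes ammonia toxicity implausible. Carbon will not run out first either, since you need only about 5 to 6 g/L of your 40 g/L glycerol, and oxygen is controlled.

The six-copy strain might need more nitrogen if it were secreting heavily, but excess glycerol without methanol should keep the cassette repressed throughout. Even a leak of 100 mg/L protein would take just 16 mg/L of nitrogen. Protease sensitivity gives you no reason to add peptone or casamino acids, because you are measuring growth rather than recovering product, and those supplements could alter the rates you want to compare.

Go ahead as planned, with the ammonia used to reach and hold pH 6 as the only nitrogen source.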